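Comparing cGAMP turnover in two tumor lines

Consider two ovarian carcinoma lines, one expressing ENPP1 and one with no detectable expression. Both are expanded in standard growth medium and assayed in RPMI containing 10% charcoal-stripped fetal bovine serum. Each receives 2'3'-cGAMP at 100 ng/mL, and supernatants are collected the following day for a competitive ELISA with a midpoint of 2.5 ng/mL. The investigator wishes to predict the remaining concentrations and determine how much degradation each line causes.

The decisive detail is that the assay serum is charcoal-stripped. Untreated fetal bovine serum hydrolyzes cGAMP through soluble ENPP1, whereas stripped serum can lack this activity. This is easily overlooked, because charcoal treatment is intended to remove small lipophilic compounds and spares the bulk of the protein. Total protein, however, is no guarantee that a particular enzyme still works.

The negative line should therefore leave most of the nucleotide intact, and substantial loss is expected only with the expressing line. An investigator who predicts depletion in every well may load samples at least ten times too concentrated.

The procedure has five steps.

1. Wash both cultures thoroughly before adding assay medium, and fill additional wells with medium alone. Include cells known to have active ENPP1 as a positive control.
2. Where an ENPP1 inhibitor is to be tested, apply it 30 minutes before the substrate. Leave it out of all other wells.
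3. Introduce cGAMP, withdraw a baseline sample, and incubate for approximately 20 hours.
4. Obtain the dilution factor by dividing the anticipated concentration by the curve midpoint. Here, 100/2.5 gives 1:40 for baseline, medium-only, ENPP1-negative and fully inhibited samples. Assay expressing cells at 1:4 as well.
5. Express recovery as final concentration divided by baseline concentration. The fraction lost because of the cells is 1 − (recovery with cells / recovery in medium alone).

Medium alone should give almost full recovery, and a shortfall casts suspicion on the serum lot. Loss that occurs only with cells calls for a check on growth-medium carryover and a test of rescue by inhibitor. In mixed cultures, macrophages may also contribute ENPP1.

This property has been reported for one commercial serum, without an established mechanism or half-life, so each new lot requires its own medium-only test. It does not extend to blood, which should be drawn directly into an ENPP1 inhibitor.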